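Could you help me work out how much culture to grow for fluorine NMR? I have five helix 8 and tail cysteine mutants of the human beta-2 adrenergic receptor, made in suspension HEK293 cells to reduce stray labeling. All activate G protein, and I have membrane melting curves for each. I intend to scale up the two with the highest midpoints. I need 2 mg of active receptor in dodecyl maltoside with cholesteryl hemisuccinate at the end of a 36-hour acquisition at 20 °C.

The volume depends on survival in detergent, so hold off on choosing those two. A mutant lacking its palmitate can melt normally in membranes and decay quickly once purified, while one of your rejects could last almost as well as wild type. The evidence for such reversals comes from one receptor, so test yours.

First, purify small batches of all five and wild type into your NMR buffer, with equal ligand and cholesteryl hemisuccinate. Record the active yield per liter.

Next, heat them near 40–42 °C, adjusting until wild type decays measurably. Move timed aliquots onto ice and rank by A(t)/A(0), where A is background-subtracted G protein activation. Let this ranking overrule the membrane curves.

Also digest unreduced, unalkylated wild type and mutants with trypsin, and look for 238.23 Da added to cysteine by tandem mass spectrometry. Keep that palmitoylated residue and remove another.

Finally, hold the labeled winner at 20 °C for 36 hours. The liters required equal 2 mg divided by the product of active yield in mg per liter, fractional labeling recovery and the fraction surviving that hold.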